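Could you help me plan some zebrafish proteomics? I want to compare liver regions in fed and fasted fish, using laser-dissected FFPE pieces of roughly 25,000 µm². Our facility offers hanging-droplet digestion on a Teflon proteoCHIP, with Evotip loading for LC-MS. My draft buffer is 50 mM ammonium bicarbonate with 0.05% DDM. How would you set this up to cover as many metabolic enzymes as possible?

I would start with 25 mM triethylammonium bicarbonate (TEAB) and no DDM. Detergent looks like cheap insurance against adsorption, yet in microdissected FFPE breast cancer on this platform, as little as 0.02% reduces the proteins and peptides identified. That is unproven for fish liver, and results vary among laboratories, so build a check into your first run.

Cut at least ten matched pieces from one liver. Cover half with 13 µL each of TEAB alone, and the rest with TEAB plus 0.02% DDM. Turn the chip over onto a 96-well plate from the −20 °C freezer, decrosslink for 40 minutes on an uncovered 90 °C block, and cool for five minutes. Each droplet then gets 2.5 µL of DDM-free trypsin/Lys-C (5–10 ng/µL) and an hour hanging at 37 °C. Acidify with 1 µL of 10% formic acid and centrifuge into conditioned Evotips.

Search the halves apart, and count protein groups, peptides and metabolic enzymes. Unless DDM adds more enzymes than replicate noise accounts for, prepare both feeding groups in TEAB alone.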